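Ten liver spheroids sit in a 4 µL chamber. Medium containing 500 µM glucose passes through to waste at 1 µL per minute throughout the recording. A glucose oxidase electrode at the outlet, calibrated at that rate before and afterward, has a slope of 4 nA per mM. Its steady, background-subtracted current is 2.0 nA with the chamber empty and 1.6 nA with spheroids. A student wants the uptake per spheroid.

**1. When does this type of electrode misreport glucose because of its own reaction product?**

It senses hydrogen peroxide made by the enzyme. In a tiny, stagnant volume, peroxide can collect and hold the current up while glucose declines. Such experiments need an enzyme-free electrode and tissue-free controls. If those show appreciable buildup, glucose loss must be inferred from the rate constants of a glucose and peroxide model fitted to evaporation-corrected current.

**2. Does that concern apply to this chamber?**

No, because medium runs to waste during the entire measurement and carries the peroxide away. The electrode was also calibrated at the same flow rate. The small chamber alone is no reason for kinetic modeling, and dividing current by the slope is appropriate.

**3. What is the uptake?**

Outlet glucose is 1.6/4 = 0.4 mM, while the empty chamber confirms an incoming 0.5 mM. The difference is 0.1 mM, or 100 pmol/µL. Multiplying by 1 µL per minute gives 100 pmol per minute, so each spheroid takes up an average of 10 pmol per minute.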